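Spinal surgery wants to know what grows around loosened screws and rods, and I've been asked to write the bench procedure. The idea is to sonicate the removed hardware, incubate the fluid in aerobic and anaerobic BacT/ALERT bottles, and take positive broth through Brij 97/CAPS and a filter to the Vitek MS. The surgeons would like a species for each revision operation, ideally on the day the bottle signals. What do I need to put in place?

Spinal hardware is a classic site for *Cutibacterium acnes*, and that is a species this preparation misses in blood cultures. It goes unidentified there even with formic acid, although its colonies identify and most other species work well directly. *Neisseria meningitidis* often fails in seeded blood bottles too, but is hardly a concern on screws. Sonication fluid is a different material, so I'll assume neither success nor failure. If I counted only direct matches, I could end up telling the surgeons about their staphylococci while overlooking one of their main organisms.

The buffer might break the cells so that their protein passes through the filter. Alternatively, too few cells might reach the spot, or intact cells might resist extraction. Gentler lysis would address only the first possibility, while plates get around all three. My procedure will therefore be as follows.

1. When a bottle signals, I'll streak untreated broth onto aerobic and anaerobic plates before adding buffer to a separate portion.
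2. I'll run the filter preparation straight away and report whatever it identifies.
3. I'll enter any blank as "growth, identification pending". It doesn't mean a false signal or a missing library entry.
4. I'll identify those organisms from colonies, using the same Vitek MS and database. That should resolve most of them in another 18–48 hours, though I'll hold the anaerobic plates longer for *C. acnes*.

Results differ between labs, so I also need our own comparison. I'll seed a few bottles containing blood with *C. acnes*, add a few containing sterile sonication fluid, and read each both directly and from colonies. I expect the colonies to identify and the direct blood preparations to fail. If the sonication bottles also identify only through colonies, that becomes our route for this species. I'll offer the surgeons same-day names for most organisms and plate every positive bottle from the first case.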